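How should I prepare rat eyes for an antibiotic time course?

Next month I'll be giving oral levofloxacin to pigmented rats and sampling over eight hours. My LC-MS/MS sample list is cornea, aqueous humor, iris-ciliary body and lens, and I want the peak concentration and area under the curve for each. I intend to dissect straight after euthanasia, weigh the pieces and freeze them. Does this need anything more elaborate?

A result obtained by hastily borrowing a retinal protocol could understate your corneal exposure. Such protocols put the eye in 10% formalin for 90 minutes, and in albino rats that cuts corneal levofloxacin by nearly half.

The fixation step earns its place when someone needs retina separated from the pigment epithelium and choroid. Levofloxacin accumulates in melanin, so a trace of those layers makes the retina read high, and fixed eyes give retina with hardly any pigment attached. Your list is cornea, aqueous, iris-ciliary body and lens. You have no posterior layers to split, so your plan is right.

Do use a suitable extraction solvent for the melanin-rich iris-ciliary body. Ethanol:water (4:1) containing 100 mM ammonium hydroxide recovers roughly 60% of levofloxacin from melanin, several times what you get without the base.

Take about 10 µL of aqueous with a 30G syringe before removing the eye. Then dissect the three tissues fresh, weigh them and freeze them as you intended.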